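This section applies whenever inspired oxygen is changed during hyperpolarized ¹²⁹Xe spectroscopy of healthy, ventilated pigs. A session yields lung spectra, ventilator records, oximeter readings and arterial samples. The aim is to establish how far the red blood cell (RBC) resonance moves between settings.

1. Plan for a drop of roughly 2 ppm between 40% and 100% oxygen. Human curves mislead because the pig shift decreases with oxygenation, apparently even beyond saturation.
2. Predict from arterial oxygen pressure, since saturation barely changes. Within 180–390 mmHg, use 208.8 − 0.01 × (PaO₂ − 180) ppm.
3. Equilibrate for about 20 minutes and measure PaO₂ just before acquisition, so that blood and spectrum correspond.
4. Standardize inflation, compare the same lobes and defer gadolinium, because each could affect shifts.
5. Initialize time-domain fits from averaged pig data, because human bounds can exclude the peak. Use Lorentzian gas and RBC shapes and a Voigt membrane shape.
6. Log the RBC-membrane separation with each shift, because it cancels reference drift. The membrane should stay still.
7. Fit your own curve against PaO₂ with intermediate settings, because the response may be logarithmic.
8. Finish by repeating baseline, because these expectations are provisional and need checking. Never apply them to other species or diseased lungs.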